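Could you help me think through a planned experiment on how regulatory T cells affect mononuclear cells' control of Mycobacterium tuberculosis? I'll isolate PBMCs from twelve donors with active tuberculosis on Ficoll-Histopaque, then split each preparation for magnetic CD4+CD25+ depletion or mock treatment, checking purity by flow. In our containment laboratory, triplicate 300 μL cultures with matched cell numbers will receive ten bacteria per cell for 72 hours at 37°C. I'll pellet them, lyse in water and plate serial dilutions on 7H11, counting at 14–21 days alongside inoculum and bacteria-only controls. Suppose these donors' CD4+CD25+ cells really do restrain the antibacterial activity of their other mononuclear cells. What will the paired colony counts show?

The depleted cultures should give fewer colonies than the mock-treated cultures from the same donor. Removing the CD4+CD25+ cells releases the restraint on the remaining T cells and monocytes, so more bacteria are killed or held in check over the 72 hours.

Ficoll separation does remove most neutrophils, red cells and plasma, so absolute survival may differ from that in whole blood. That would matter if you were trying to predict whole-blood killing, but your question concerns mononuclear cells, and both halves of each preparation lack the same components. It cannot account for a difference within a pair.

Donors will vary in baseline counts and in the size of the effect, and a few pairs may be flat or reversed through plating noise. Average the triplicates and compare log colony counts across the twelve pairs, expecting a depleted-to-mock ratio below one. The inoculum count will tell you whether the improvement amounts to net killing or slower growth, and either would fit your hypothesis.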